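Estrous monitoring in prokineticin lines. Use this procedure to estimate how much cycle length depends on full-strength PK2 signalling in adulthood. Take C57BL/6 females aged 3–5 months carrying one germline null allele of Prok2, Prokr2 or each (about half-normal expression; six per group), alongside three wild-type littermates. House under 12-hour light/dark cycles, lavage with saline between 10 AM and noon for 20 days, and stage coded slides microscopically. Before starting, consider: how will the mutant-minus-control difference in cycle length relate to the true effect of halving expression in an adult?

I'll start at the allele, which is missing from conception. PK2 signalling helps build the olfactory bulbs and supports GnRH neuron migration, so could a developmental deficit masquerade as an adult effect? That failure is characteristic of homozygous nulls, whereas heterozygous mice have essentially normal bulbs and are fertile. The GnRH population also has considerable reserve, with a minority of its neurons able to support cycling. One lost copy would probably have to eliminate well over half of them to explain longer cycles, which seems unlikely. Subtler wiring changes remain possible, particularly in double heterozygotes, but I have no reason to expect them to dominate.

Next, the transcript becomes peptide or receptor, contributing to the circadian signal that times the LH surge. Could lifelong compensation absorb the reduction? Expression is still about half normal, so the remaining allele hasn't made up the loss. Downstream adaptation would have to restore much of the signal to hide an effect, and nothing here points to that. Spare receptors might buffer it, but they would also do so after adult halving.

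The surge then drives ovulation, and ovarian steroids determine which cells reach my slide. A delayed surge generally costs a whole day, which daily morning lavage can register. What gets left behind is any cycle unfinished at either end. Twenty days holds roughly three or four complete normal cycles, so modest lengthening is captured, but cycles approaching ten days would be undercounted. I would report animals without a complete cycle separately.

I therefore expect the mutant-minus-control difference to approximate the effect of halving expression in adulthood, probably a modest lengthening, without a large systematic bias. I would run the procedure as written, treating the size as rough with three controls and reading the double heterozygotes as a combined reduction of ligand and receptor.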